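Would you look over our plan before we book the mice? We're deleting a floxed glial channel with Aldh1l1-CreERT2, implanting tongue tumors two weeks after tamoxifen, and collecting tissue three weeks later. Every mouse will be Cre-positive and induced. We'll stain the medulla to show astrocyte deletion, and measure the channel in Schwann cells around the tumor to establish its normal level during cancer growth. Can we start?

Your second measurement depends on a marker being exclusive in an organ outside its usual territory. Such reputations rest on the cell types that were checked, and others may use the same molecule. People isolating astrocytes from juvenile forebrain with ACSA-2 beads meet this when myelin-lineage cells come through too, probably because some bear the antigen.

Here the selecting agent is Cre, and the extra cells would be the very ones you are calling normal. You would underestimate their channel level, and might conclude that nerves near tumors make little of it. With every mouse induced, nothing would expose the mistake.

Please change the design first. Aldh1l1 colocalizes with the Schwann cell marker S100 in tumor-bearing tongue, and this driver can reduce a floxed protein in tongue nerves. Expect lower staining, by an amount you will have to measure. Add tumor-bearing, tamoxifen-treated Cre-negative littermates, and get your normal level from them. Co-stain your own sections for Aldh1l1 and S100, outline nerves without using the channel stain, and compare background-subtracted glial intensity between genotypes, with one value per mouse.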